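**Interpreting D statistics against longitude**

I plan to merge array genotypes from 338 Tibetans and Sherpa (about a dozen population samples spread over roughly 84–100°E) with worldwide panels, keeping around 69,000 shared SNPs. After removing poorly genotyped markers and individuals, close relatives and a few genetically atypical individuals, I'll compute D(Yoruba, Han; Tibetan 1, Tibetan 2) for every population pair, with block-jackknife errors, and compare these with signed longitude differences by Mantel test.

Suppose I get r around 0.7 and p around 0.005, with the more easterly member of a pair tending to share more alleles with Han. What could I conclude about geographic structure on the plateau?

With Yoruba and Han fixed, each D is approximately the difference between two populations' affinities to Han. Signed longitude differences have the same form, so the 66 or so pairs essentially describe a correlation between Han affinity and longitude across twelve populations. Drift private to one population does not systematically shift that affinity.

One unusual sample would enter eleven comparisons and might seem capable of creating a gradient. However, the Mantel test permutes whole populations, preserving this dependence. With roughly even spacing, a lone outlier at one end and no trend elsewhere would give r of only about 0.5. A geographically isolated outlier could give more, but it would land in that extreme position in about one permutation in twelve. Reaching p around 0.005 therefore requires support from other populations, making a single sample an unlikely explanation.

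The shape of the trend is less certain. Several eastern groups with elevated Han affinity could give a similar correlation without a smooth cline, and neighbours sharing history can make the p value optimistic as evidence for a specifically longitudinal process. Plotting each population's D against longitude, using one fixed Tibetan reference, would show whether the change is gradual or stepped. Either would still be geographic structure.

The result would support a west-to-east increase in allele sharing with Han across the sampled populations, with longitude accounting for roughly half the variation in that affinity. Provided the larger contrasts clearly exceed their jackknife errors, these groups do not form a homogeneous clade relative to Han. Greater gene flow with lowland East Asians in the east is a natural explanation, although these statistics alone do not establish its direction or date, or identify Han themselves as the source.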